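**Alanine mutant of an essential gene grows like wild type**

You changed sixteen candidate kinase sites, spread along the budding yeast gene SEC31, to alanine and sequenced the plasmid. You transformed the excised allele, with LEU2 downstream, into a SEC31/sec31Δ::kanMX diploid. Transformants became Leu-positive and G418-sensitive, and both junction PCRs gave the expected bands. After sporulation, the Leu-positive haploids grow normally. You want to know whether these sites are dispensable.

**Possible cause:** The haploids may carry fewer than sixteen substitutions. The diploid's intact SEC31 can restore wild-type codons through recombination or repair during integration. Marker exchange and junction PCR only locate LEU2, and the plasmid sequence describes only the input. Any loss favors normal growth. Its frequency and exact mechanism are not established, so check your own strains.

**Remedy:**

1. Amplify and sequence all of SEC31 from haploids descended from several independent transformants. Read every site, particularly those near fragment ends or far from LEU2. Mixed peaks suggest an extra wild-type copy.
2. Confirm four viable spores and 2:2 marker segregation. Where marked spores die, sequence the parent's integrated allele, which may be the complete mutant.
3. Name strains by their confirmed substitutions, and count reverted sites as untested.
4. If losses recur, put the full allele and native promoter on a centromeric plasmid. Recover deletion spores carrying it, resequence, and compare with wild-type SEC31 on that vector.

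Normal growth then shows that phosphorylation at the confirmed sites is unnecessary under your conditions.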